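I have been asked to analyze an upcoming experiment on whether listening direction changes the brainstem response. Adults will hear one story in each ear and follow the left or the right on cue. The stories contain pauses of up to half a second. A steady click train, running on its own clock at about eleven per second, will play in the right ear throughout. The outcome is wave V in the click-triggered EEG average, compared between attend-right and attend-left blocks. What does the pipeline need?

The pauses catch my eye first. In two-talker EEG, gaps of that length evoke strong cortical responses that vary with attention. When the EEG is deconvolved against the speech, those responses become a slow shift across zero lag that can resemble a brainstem effect. For that analysis I would zero the EEG during either talker's long silences.

Here, though, I am averaging to clicks, and the clicks keep their own time. A pause response will fall at a different latency in each epoch, so it will average out. The stories only give the listener something to attend to. A mask would throw away usable clicks without removing any bias.

That leaves an ordinary click analysis.

1. I will ask for the same story pairs under both instructions, with order counterbalanced and levels fixed. Each passage is then both attended and ignored, and the clicks have the same acoustic background in both conditions.
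2. I will filter the continuous high-rate EEG at 30–2000 Hz with a causal first-order Butterworth filter.
3. I will align the click times with the recording, allowing for earphone delay and any clock drift.
4. I will cut epochs from 10 ms before to 20 ms after each click, including clicks that land in pauses.
5. I will reject epochs with large artifacts, using one criterion throughout, and check that both conditions retain similar counts.
6. I will average by listener and condition, and confirm that the pre-click baselines agree.
7. I will apply a zero-phase 500 Hz low-pass filter and read wave V as the maximum between 4 and 9 ms.
8. I will compare the paired amplitudes, using a Bayes factor to judge how informative any null result is.

I am going ahead with standard click averaging on the unmasked EEG.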